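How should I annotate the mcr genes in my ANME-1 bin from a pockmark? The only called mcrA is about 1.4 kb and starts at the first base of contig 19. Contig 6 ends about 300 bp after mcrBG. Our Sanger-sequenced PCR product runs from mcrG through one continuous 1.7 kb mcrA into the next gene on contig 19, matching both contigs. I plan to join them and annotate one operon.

Go ahead and join them. A lone short mcrA in ANME-1 can be a truncated second copy when it sits inside its contig, typically between XerC/XerD-type integrases, while an uncalled remnant of the operon copy follows mcrG. Yours begins at a contig boundary, and your amplicon connects it and its downstream neighbor directly to mcrG through a full-length reading frame. It looks short because assembly cut it. Use the Sanger sequence across the junction, call the genes again, and annotate a single mcrBGA operon at that locus.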